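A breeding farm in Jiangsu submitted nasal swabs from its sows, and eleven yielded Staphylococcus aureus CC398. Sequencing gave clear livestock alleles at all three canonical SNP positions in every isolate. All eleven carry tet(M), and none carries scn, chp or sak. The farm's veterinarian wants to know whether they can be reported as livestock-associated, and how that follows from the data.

Begin with inheritance. The livestock alleles arose on the branch leading to the classic livestock clade, so its descendants carry them. A clade that adapted to animals separately would lack them and read as human. That happens in China, which is why a human call there needs a tree with regional animal genomes. It follows that the error affects human calls, while livestock calls keep their meaning. These eleven isolates all have the livestock alleles, and their gene content agrees. Report them as classic livestock-associated CC398, which also occurs in China.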